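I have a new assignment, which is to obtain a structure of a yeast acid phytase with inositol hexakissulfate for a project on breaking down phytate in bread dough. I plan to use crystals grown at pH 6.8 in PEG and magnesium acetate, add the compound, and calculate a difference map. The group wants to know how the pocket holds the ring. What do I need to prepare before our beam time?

What stands out is that this acid enzyme crystallizes near neutrality, and my ligand is a sulfated mimic. With E. coli AppA, the same compound inhibits about a hundred times less well in pH 5.5 acetate than in pH 3.0 glycine. That probably explains why ordinary soaks of its pH 6.5 crystals come up empty, while a reformulated acidic soak works. My yeast enzyme may differ, but I have good reason to check.

First I will measure IC50 at pH 6.8 and 3.0, each with and without magnesium acetate, at one substrate concentration and with ionic strength matched between the pH values. Substrate competition affects IC50, so I also need Km at each pH. For competitive inhibition, Ki = IC50/(1 + [S]/Km). Strong inhibition in the growth solution would let me simply soak there.

Otherwise I will keep growing crystals as before and move them into a fresh, strongly buffered solution, with ligand close to its solubility limit and no dispensable salt. Should pH 3.0 prove best, I can borrow the AppA recipe as a starting point: 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, taken from a 30 mM stock warmed to 42 °C. I will soak for 10–25 minutes at 16 °C. The cryoprotectant will have the same pH, buffer and inhibitor, with 22% PEG and 30% glycerol.

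Next I will test diffraction, and respond to any damage by shortening the soak or lowering the pH in stages. In the omit map I want the entire ligand, with the axial sulfate telling me which way it faces. A single tetrahedral blob would suggest a free phosphate or sulfate ion, and a vacant pocket would not prove that binding is impossible.

I will run the assays first, then soak and freeze at the most inhibitory pH these crystals can stand.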